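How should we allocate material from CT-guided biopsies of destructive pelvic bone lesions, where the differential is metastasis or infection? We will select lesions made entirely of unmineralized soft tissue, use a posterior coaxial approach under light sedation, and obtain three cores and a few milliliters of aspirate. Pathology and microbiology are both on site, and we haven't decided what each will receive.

Best answer: Decalcification damage is the usual concern with bone biopsies, but unmineralized tissue won't need that treatment.

The real decision is whether to look for one disease in two kinds of sample. It is tempting to rank them and use only the winner. Yet a ranking says how often each fails, and says nothing about whether they fail in the same patients.

If you let cores alone decide on metastasis, any tumor captured only by suction will go unreported. This happens in lung biopsy, where aspirates find fewer cancers overall but rescue about half of those that cores miss. The evidence is retrospective and the explanation unknown, so a gain in bone is only a possibility.

I would give pathology the cores plus part of the aspirate as a cell block. Aspirate through the introducer after the last core, just before removing it. Keep enough sterile and unfixed for microbiology, including a fresh core if they require tissue, and put the remaining aspirate in formalin. Accept malignancy from either preparation. To see whether this pays, log them separately and divide the cancers found only in the block by all cancers eventually confirmed.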